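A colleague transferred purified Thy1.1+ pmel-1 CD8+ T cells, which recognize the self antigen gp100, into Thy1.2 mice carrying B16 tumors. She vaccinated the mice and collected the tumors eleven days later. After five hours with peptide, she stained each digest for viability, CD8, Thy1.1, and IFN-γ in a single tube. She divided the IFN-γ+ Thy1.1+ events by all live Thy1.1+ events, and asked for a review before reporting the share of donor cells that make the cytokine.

Keep the calculation and report it as the percentage of donor cells producing IFN-γ after restimulation.

Such a percentage becomes unreliable when tetramer staining supplies the denominator. Soon after vaccination against a self antigen, T cells in a tumor may bind tetramer too poorly to be counted, yet still make some cytokine when given plenty of peptide. The denominator then omits cells that the numerator includes, and the population looks healthier than it is.

Her denominator comes from Thy1.1. An antibody finds that marker regardless of T cell receptor density or affinity, and both markers were read on the same cells. Every producer she counted is therefore a member of the population she divided by.

She can finish in the usual way. She should gate live, single Thy1.1+ cells, keep those whose CD8 dimmed during stimulation, subtract the percentage positive without peptide, and plot one value per mouse. The legend should give the peptide dose and say that the result describes the transferred cells.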